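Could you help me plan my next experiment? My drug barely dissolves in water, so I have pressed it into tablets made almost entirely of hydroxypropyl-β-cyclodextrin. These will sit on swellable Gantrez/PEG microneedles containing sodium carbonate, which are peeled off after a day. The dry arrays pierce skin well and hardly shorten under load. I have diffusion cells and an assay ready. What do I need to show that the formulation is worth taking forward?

First establish that the needles come back out. Your gel can shed its tips during a day beneath that much cyclodextrin, however strong it is when dry, and your assay would not reveal the fragments. The evidence is thin and the mechanism unproven, so check directly.

I would make a second array that is more likely to survive. Cast an aqueous blend of 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight, dry it, and heat it at 130 °C for three hours.

Give both materials a full day in skin, some with your tablets and some with versions substituting glucose for cyclodextrin. Glucose is only a control, as it will not solubilise your drug. Take the unwiped skin and arrays to a microscope, and look for filled pores opposite blunt needles. Record the percentage of each array's original needles that lack tips.

Breakage confined to cyclodextrin calls for another gel, while breakage in both groups points to cure, swelling or handling. Rank the survivors by delivery.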